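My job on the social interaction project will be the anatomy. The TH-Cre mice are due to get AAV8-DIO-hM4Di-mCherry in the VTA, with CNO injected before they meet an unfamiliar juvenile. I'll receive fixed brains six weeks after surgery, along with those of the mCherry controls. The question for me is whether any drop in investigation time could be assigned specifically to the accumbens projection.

What would "specifically" require? I'd need the other outputs to keep working, and an empty-looking caudate can't tell me that. This fusion can show up mostly ventrally even when free mCherry fills more of the striatum. Meanwhile, the drug will be acting on somata, upstream of every branch.

So the control brains are my tracing experiment. I'll check that their serotype, promoter, titer, injection and expression time are comparable, then cut several per group at the same levels. They all go into one antibody run and get one set of exposure settings. I also need VTA and nigral cell counts beside the dorsal fiber signal, because midbrains that look alike at a glance might differ laterally.

I'll caption the fusion panels "detectable receptor" and leave out the word "spared," since we have no release measurements.

If the cell populations disagree, I'll request mice co-expressing the receptor and a distinguishable filler. If cells and axons both agree, I'll use the fusion map. If only the axons differ, with mCherry wider, I'll tell the team to count those additional outputs as possible contributors.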